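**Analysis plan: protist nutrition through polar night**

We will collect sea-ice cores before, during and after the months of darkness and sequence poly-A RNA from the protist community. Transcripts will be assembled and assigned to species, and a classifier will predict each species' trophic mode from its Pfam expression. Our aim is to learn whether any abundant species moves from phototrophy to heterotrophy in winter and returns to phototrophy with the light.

**Rationale.** We will treat calls from any single reference database as provisional. In coastal North Sea plankton, the reference used for binning determines whether some dinoflagellates are predicted to switch mode seasonally. Sea-ice protists may or may not be similarly sensitive. With one reference, we could unknowingly report a winter switch, or its absence, that another would contradict.

**Binning.** We will bin one assembly separately against EukProt and against PhyloDB extended with local species, after confirming that each focal species occurs in both. Reads, identity cutoff and classifier will be identical. We adopt a cutoff above 90% identity as a practical starting point, without claiming that it is optimal.

**Classification.** Each profile will be restricted to the model's selected Pfams, completed with zeros and transformed with the training scaler. Using the XGBoost model applied to North Sea plankton, we will classify only profiles expressing more than 800 of those Pfams. Monthly calls will be decided by majority within each database.

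**Primary comparison.** For every species, we will pair the calls from samples in which both bins qualify. A sample classifiable with only one reference will count as neither agreement nor disagreement. Matching calls will be described as stable across these two databases. Conflicting calls will be shown side by side.

**Biological check.** Because stable calls may still be inaccurate, we will compare them with the known biology of each species. We will also sum each bin's expression for photosynthesis, carbon fixation, digestion, fatty acid degradation and autophagy, and plot it alongside the calls. These totals rest on the same taxonomic assignments, so they will serve to flag inconsistencies and will not be used to select a database.

**Decision rule.** We accept that a weak reference could cause us to miss a true change. We will report a polar-night switch, as a prediction, only if it appears with both databases and is consistent with pathway expression. Every other apparent switch will be listed as unresolved and put forward for direct feeding measurements.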